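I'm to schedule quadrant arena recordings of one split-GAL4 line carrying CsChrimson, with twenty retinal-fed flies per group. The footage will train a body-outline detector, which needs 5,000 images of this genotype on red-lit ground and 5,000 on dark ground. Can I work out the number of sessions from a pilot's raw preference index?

A raw index has no inactive counterpart behind it, and such numbers lump a specific effect together with whatever any similar treatment would do. A compound's small shift in a protein's melting temperature, for instance, can suggest a binding site when detergent shifts it just as much. Here, empty split-GAL4 controls can themselves seek red light, so a line scoring zero might really be driving avoidance.

But that error requires me to attribute the score to the neurons, and I'm only collecting pictures. Background attraction may well contribute, yet a fly standing in the light supplies an image whatever brought it there.

I'll use the raw index. The lit fraction is (1 + index)/2, and I'll book enough sessions to reach 5,000 images on the less occupied ground.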